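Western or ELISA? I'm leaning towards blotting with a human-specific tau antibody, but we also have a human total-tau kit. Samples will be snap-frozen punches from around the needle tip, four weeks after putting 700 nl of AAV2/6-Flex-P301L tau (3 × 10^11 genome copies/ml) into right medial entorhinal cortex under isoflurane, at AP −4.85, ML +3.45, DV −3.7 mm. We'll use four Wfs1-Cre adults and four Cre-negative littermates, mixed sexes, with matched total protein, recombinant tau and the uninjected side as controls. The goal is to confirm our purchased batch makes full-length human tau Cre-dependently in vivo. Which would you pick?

The injection delivers 7 × 10^-4 ml at 3 × 10^11 genome copies per ml, or about 2 × 10^8 copies. That is a modest dose, but the Wfs1-positive neurons within reach probably number in the thousands, so genomes greatly outnumber eligible cells. Four weeks is normally enough for expression to develop.

Dilution by surrounding tissue is the main threat to a blot. A punch of 1 mg yields roughly 100 µg of protein, enough for several 20 µg lanes. If endogenous tau is of the order of 0.1% of protein, each lane contains about 20 ng. Human tau at only 5% of that level would supply about 1 ng, within reach of a good antibody. These are rough figures, but sampling around the needle tip keeps dilution low, so the extra sensitivity of ELISA is unlikely to be needed.

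Mouse tau may well be in excess, making cross-reactivity worth considering. The antibody is human-specific, however, and the uninjected side would reveal any endogenous band at matched loading. Recombinant tau distinguishes failed detection from poor expression. Cre-independent leak from a Flex vector should be small at this dose, and the injected Cre-negative littermates test for it directly. A blank lane cannot exclude trace leak, but a strong band against blank lanes demonstrates Cre dependence. With such a nearly all-or-none contrast, four animals per group suffice, and variation from sex or anaesthesia a month earlier is minor.

Length is what separates the methods. A total-tau ELISA counts any molecule carrying its two epitopes, so a fragment spanning them can register like intact protein. On a gel, the longest human isoform runs near 65 to 70 kDa. Phosphorylation may slow it by a few apparent kilodaltons relative to the recombinant standard, whereas a substantial truncation would move it clearly downward. Only the blot therefore addresses both size and Cre dependence.

The Western with the human-specific antibody is the right choice, using the controls already listed.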